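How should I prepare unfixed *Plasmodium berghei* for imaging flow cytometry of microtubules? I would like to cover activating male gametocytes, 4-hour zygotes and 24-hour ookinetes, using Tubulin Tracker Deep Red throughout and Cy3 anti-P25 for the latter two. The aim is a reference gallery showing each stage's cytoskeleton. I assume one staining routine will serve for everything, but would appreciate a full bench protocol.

You need an extra step for the ookinetes. Your males and 4-hour zygotes can go straight into dye, but the mature ookinete's membrane limits dye access. Stained intact, these cells give little or no microtubule signal, and your gallery would imply that a structure is absent when it is there. Brief exposure to lysophosphatidylcholine (LysoPC) partly overcomes this.

1. Make enriched PBS by adding 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA to PBS.
2. Pass the 24-hour culture through a 26-gauge needle to separate clumps.
3. For your first attempt, set half aside untreated, because results are not the same in every lab. The zygotes will be your positive control.
4. Incubate the other half for 2 minutes in 250 µg/mL L-α-lysophosphatidylcholine in enriched PBS, then wash in enriched PBS.
5. Stain in that buffer for 45 minutes at room temperature with Tubulin Tracker at 1:2000 and your P25 antibody.
6. Resuspend in Dulbecco's PBS without calcium or magnesium, and pass through 40 µm mesh.
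7. Gate zygote and ookinete samples on P25 without reference to tubulin, classify them by shape, and count the fraction labeled.

If untreated ookinetes label, you can leave LysoPC out. If both halves are dark, make sure the zygotes stained before changing anything. With working dye but too few labeled ookinetes, try varying LysoPC concentration or exposure, keeping an eye on morphology.

Even a good preparation will contain dark cells, so verify any apparent absence by fixed-cell immunofluorescence or electron microscopy. Compare stages by pattern, as brightness partly measures how much dye entered, and don't presume that treated cells are alive or able to glide.

Plan to build the gallery from directly stained early stages and pretreated ookinetes, with the labeled fraction in each caption.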